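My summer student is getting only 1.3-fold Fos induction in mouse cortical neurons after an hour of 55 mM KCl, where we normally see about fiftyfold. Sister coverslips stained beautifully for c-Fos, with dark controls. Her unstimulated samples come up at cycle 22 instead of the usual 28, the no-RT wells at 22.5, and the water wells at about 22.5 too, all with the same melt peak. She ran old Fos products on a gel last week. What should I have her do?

This is almost certainly contamination of the qPCR with old Fos product, most likely from last week's gel. The water wells come up as early as the no-RT wells, with the same melt peak, so the template is entering through a shared reagent or the setup itself. Genomic DNA in the RNA wouldn't affect the water wells, and the staining shows that the cultures responded.

A background at cycle 22.5 is about 45 times your usual baseline, enough to hide most of the induction. Even so, a full fiftyfold response on top would read nearer twofold, so check its size on the clean rerun.

I would have her do the following:

1. Discard the open water, master mix and working primers. Replacing them is cheaper than finding the culprit. Reorder the primers if she has opened the stocks since running the gel.
2. Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA.
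3. Set up away from the gel area, with a clean coat, filter tips and pipettes that have never handled PCR products. Ask which pipette she used to load the gel, since that is the likeliest route.
4. Run four to six water wells and a trusted cDNA before using any more sample. The water should be blank, or beyond about cycle 35 without the Fos melt peak.
5. Rerun her cDNA and no-RT controls, including the reference gene. Unstimulated samples should return to about 28, and stimulated ones should be around 22 to 23.

If the water is clean but the no-RT wells stay early, her samples picked it up too. Repeat the reverse transcription with fresh reagents, and if it persists, extract from new cultures. If the water won't come clean, switch to intron-spanning Fos primers outside the old amplicon.

From now on, keep finished plates sealed and gel pipettes separate. A dUTP/UNG master mix helps prevent a repeat, though it won't remove old product made without dUTP.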